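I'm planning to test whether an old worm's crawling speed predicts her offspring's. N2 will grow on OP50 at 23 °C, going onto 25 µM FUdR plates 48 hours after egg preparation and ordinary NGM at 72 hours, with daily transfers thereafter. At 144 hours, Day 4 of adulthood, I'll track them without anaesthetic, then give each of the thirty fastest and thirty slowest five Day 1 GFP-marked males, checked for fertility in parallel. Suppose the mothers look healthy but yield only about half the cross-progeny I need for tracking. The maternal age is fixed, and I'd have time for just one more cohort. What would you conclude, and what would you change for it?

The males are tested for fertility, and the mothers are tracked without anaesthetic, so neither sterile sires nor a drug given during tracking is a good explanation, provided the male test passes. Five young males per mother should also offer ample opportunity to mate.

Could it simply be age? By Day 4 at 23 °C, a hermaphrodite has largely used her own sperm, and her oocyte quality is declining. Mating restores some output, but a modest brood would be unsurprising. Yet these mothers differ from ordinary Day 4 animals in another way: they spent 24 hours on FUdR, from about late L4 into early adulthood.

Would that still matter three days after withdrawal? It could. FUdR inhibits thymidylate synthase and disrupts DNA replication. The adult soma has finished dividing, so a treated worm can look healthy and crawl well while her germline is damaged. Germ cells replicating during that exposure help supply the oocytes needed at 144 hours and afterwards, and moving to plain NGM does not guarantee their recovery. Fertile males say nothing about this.

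But which way does so short an exposure really move late fertility? That cannot be worked out from your plan, and the drug's mechanism is a poor guide. It has been found experimentally that one day on 25 µM FUdR at this stage, followed by ordinary plates, can increase the progeny of hermaphrodites mated on Day 4. Support for this is limited and the reason is not established, but omitting the drug carries a real risk of getting fewer offspring on your last try.

I would provisionally put the shortfall down to reproductive ageing and scale up the procedure whose yield you know. Thirty mothers per group supplied half of what you need, so sixty would leave nothing to spare.

Keep the pulse from 48 to 72 hours, and track two and a half times as many worms so that you can take 75 per group at the same speed percentiles. Mate each with five Day 1 males at 144 hours. To see roughly what the pulse does in your hands, rear about fifteen additional mothers without it, mate them identically and compare cross-progeny per mother.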